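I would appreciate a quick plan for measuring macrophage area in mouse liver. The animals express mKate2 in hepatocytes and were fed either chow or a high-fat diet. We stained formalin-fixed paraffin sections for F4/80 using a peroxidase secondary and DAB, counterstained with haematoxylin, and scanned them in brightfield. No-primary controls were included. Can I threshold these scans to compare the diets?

Go ahead and threshold the DAB signal in your existing scans. The reporter becomes a concern when sections are read by fluorescence, because mKate2 can survive paraffin processing and add to the area of a dye such as Alexa Fluor 594 under Texas Red filters. Your brightfield scans measure light attenuated by a brown deposit, so any remaining fluorescence makes no meaningful contribution.

1. Confirm that illumination and white balance were consistent across slides.
2. Outline the parenchyma, omitting tears, folds and large vessel lumens. Decide how to handle fat vacuoles and apply that rule throughout, since they affect the denominator.
3. Separate DAB from haematoxylin by colour deconvolution.
4. Pick one DAB threshold that leaves your no-primary slides nearly empty while capturing clearly stained macrophages. Inspect the overlays in both diet groups.
5. Divide positive area by outlined tissue area and pool the regions for each mouse.

Compare the diets using the mouse as the experimental unit, and report the difference in F4/80-positive percentage with its confidence interval.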